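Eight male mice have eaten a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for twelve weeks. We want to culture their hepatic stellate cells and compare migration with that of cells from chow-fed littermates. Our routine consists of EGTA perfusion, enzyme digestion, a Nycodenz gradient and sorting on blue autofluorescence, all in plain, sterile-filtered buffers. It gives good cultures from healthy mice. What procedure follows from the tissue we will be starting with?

A culture receives whatever was in the reagents, on the instruments and inside the organ. Sterile technique controls only the first two. CDAHFD livers probably carry bacteria from the gut, so every diet preparation can become contaminated while chow preparations stay clean.

Digestion would release those bacteria, and each transfer would carry them forward. Therefore, add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to the digestion, wash, gradient, staining and sorting buffers. Only the EGTA goes without. Suppression does not guarantee sterility, so keep antibiotics in the medium. Their effects on week-long cultures are untested, so treat chow cells identically.

Because the evidence is limited, first plate one diet preparation, one chow preparation and buffer alone, and inspect daily. Growth confined to the diet well implicates the tissue, which liver 16S qPCR can help check.

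Scar resists digestion, so perfuse 50 mL of collagenase I (375 U/mL) and dispase (2 U/mL) at 6 mL/min, then incubate the minced liver for 25 minutes at 37°C. Spin at 600 g for 15 minutes and remove the fat. Wash in PBS before the gradient, since Gey's solution can lose cells.

Fibrosis does not simply empty stellate cells of droplets. Roughly a third of gradient cells are enlarged and droplet-rich, fluorescing green at 488 nm excitation as well as blue at 405 nm. It follows that a blue gate may mix populations and that green antibodies are unreliable. Set a green gate against chow.

These cells are fragile, so use a 100 µm nozzle at 25 psi. Display 561 nm side scatter linearly, start with medium scatter, and check microscopically for distinct droplets. Finish that day and count manually, since sorter events overstate yield. Finally, co-stain for desmin, CD45 and F4/80, because these apparent stellate cells also have macrophage features.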